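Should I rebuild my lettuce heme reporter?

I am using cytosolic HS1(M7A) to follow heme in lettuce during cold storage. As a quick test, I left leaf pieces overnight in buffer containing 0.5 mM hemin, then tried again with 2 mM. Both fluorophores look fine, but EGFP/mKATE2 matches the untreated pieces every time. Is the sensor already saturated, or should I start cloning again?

Hold off on cloning, because that result establishes neither saturation nor a defect. A hemin soak with no surfactant can fail to move even a working cytosolic sensor. Poor uptake is the likely, though unproven, reason.

Let the leaf change its own heme. Incubate pieces of similar age with 0, 0.5, 1 and 2 mM 5-aminolevulinic acid (ALA), a heme precursor, in 20 mM Tris, pH 7.4, for about 24 hours in the dark. Give another set 0, 125, 250 and 500 µM gabaculine for 24 hours to inhibit synthesis.

Divide summed EGFP by summed mKATE2 per region and compare with the corresponding mock. Your construct is fine if ALA pushes the ratio down, gabaculine pushes it up, and untreated ratios do not depend on expression level. The same test suits plastid and mitochondrial versions, but nuclear ones hardly react.

Experience varies between labs, and this advice comes from tobacco and Arabidopsis, so verify it in lettuce by including a hemin dish. If ALA works where hemin fails, entry is your likely problem.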